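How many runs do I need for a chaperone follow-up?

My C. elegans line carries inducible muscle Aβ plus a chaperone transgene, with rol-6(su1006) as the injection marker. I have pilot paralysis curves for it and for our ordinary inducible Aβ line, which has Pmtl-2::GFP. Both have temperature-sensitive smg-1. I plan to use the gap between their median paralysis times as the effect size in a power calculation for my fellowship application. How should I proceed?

Measure that gap again first. Rollers paralyze later than intestinal GFP strains with the same Aβ construct, even though they already move oddly. Your apparent benefit could be partly or entirely due to the marker, leaving the follow-up underpowered.

Use a Roller reference expressing wild-type Aβ in the same smg-1 background, without the added chaperone. In at least three runs, subtract its median paralysis time from your line's. Base the power calculation on those within-run differences and their spread. Don't borrow a Roller correction, since the delay is known from few strains.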